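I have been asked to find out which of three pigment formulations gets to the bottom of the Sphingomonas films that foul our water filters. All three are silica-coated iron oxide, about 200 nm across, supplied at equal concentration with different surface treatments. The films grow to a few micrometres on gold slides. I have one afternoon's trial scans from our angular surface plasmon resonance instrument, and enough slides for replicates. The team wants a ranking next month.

My first thought is to compare angle increases, but the plasmon sees only the bottom 300–400 nm, and a film that loosens there can drag the angle down for something like eight hours despite incoming pigment. I need the reflectivity at the dip minimum as my main early signal, since absorption and scattering near the gold will raise it.

1. I will fit each dip locally for its angle θ and minimum reflectivity R. I must avoid normalising scans individually, which could erase the depth changes.
2. I will follow growth and inject when both values settle. A climbing θ and a small, temporary hump in R would be normal beforehand.
3. Taking injection as t₀, I will plot ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀) over time, subtracting a pigment-free control.
4. I will rank the formulations by how fast and how far ΔR rises and stays up, relative to control and replicate scatter. This is the deciding step, whatever the early angle does.
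5. I will plot ΔR against Δθ. A horizontal trace suggests weak interaction, while upward movement suggests entry, even if it initially heads left.
6. I will book 24–48 hours per run, because a later angle above baseline would support accumulation at the bottom.

I won't count on the waveguide feature near the total internal reflection edge. It can vanish as the edge rounds, and maturation alone causes rounding.

As a cross-check, I will fit a Fresnel model with separate basal and bulk layers and look for a higher imaginary refractive index in the basal one, expecting poor fits if the film turns patchy. This approach rests on one species and a different particle material, so my timings could differ. Restructuring can raise R too, so I want confocal depth images before sending the ranking.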